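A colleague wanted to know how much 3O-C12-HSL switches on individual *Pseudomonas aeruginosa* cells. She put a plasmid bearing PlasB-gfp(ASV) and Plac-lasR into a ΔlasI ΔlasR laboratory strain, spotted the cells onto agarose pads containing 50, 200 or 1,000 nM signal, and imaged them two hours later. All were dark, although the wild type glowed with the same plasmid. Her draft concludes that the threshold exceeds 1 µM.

That conclusion is premature, because Plac-lasR may supply no detectable receptor activity. The wild type has its own LasR and cannot validate the cassette. She should use ΔlasI with chromosomal lasR intact. Outcomes differ between labs, so she should check both hosts with solvent and 1 µM signal for six hours.

GFP(ASV) can have a roughly six-hour half-life and plateau slowly, so imaging should last at least that long. She should then try log-spaced doses from 1 nM to at least 10 µM, confirm saturation and sample closely around the midpoint.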